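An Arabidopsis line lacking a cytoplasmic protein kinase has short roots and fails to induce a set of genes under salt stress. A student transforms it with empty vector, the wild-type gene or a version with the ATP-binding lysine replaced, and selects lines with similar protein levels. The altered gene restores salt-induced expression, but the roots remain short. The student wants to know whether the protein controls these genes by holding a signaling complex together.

The answer depends on whether the mutant is really inactive, and short roots cannot establish that. Root growth may simply demand more activity than gene induction. Mammalian LKB1 illustrates the danger. Its supposedly dead K78I allele reportedly retains about a tenth of its activity and can restore transcription without curbing tumor growth, whereas inactive D194A leaves transcription resembling the knockout.

Lysine mutants do not all leak, so measure substrate phosphorylation against empty-vector plants. Mix wild-type extract into knockout extract to verify detection below 10% of normal. If the mutant proves inactive, its rescue supports kinase independence.

Otherwise, add an equally expressed mutant of the magnesium-binding aspartate and verify its inactivity. Calculate (mutant − empty vector)/(wild type − empty vector) separately for root length and log expression of the induced genes. Rescue by both mutants supports a noncatalytic role. Rescue by the lysine mutant alone suggests that a little activity suffices, and rescue by neither suggests a higher requirement. Both of those conclusions assume normal localization and partner binding, which should be checked.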